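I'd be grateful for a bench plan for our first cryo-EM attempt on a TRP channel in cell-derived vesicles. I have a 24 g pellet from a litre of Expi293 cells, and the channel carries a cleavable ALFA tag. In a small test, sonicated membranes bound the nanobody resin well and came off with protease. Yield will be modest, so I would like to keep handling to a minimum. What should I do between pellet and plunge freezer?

Run the protease eluate over a size-exclusion column and make your grids from the void peak. Even with scarce material, this step is worth keeping, because it can markedly improve contrast and how the vesicles spread. Direct eluate may be too noisy to process however well you wash. Small carryover, including protease, is probably responsible. The column delays it, while a spin filter concentrates anything it cannot pass.

Stay at 4 °C and proceed as follows.

1. Sonicate your pellet in 50 mM HEPES pH 7.4 plus 300 mM KCl. Remove debris at 12,000g for 15 minutes, then use a 0.8 µm filter.
2. Pass the filtrate through 10 ml of Q-Sepharose and keep what flows through.
3. Add fluorinated fos-choline-8 to 0.5 mM and bind to your nanobody resin. Wash generously, then cleave.
4. Bring the eluate to 0.5 ml using a 100 kDa regenerated-cellulose concentrator. Give it 2 minutes at 10,000g and set a little aside.
5. Load the rest onto a Superose 6 Increase 10/300 already in elution buffer. Collect the void at roughly 8.5–9 ml. If little comes back, look in the following fractions, where very small vesicles may appear.
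6. Shrink the pool to around 30 µl in a 0.5 ml, 100 kDa unit, and carry it on ice straight to the plunger.
7. Glow-discharge R1.2/1.3 holey carbon grids at 15 mA for 30 seconds, trying both bare and ultrathin-carbon versions.
8. With the chamber at 4 °C and 100% humidity, add 2.5 µl, pause 5 seconds, blot 2–5 seconds and plunge into liquid ethane. One application may be enough.

Treat those numbers as workable starting points. The benefit has not been established across channels, so freeze your set-aside sample too, adjusted to the same vesicle concentration. Compare contrast, coverage and 2D averages in similarly thick ice, and skip the column in future only if it adds nothing. Don't decide from the UV trace, where light scattering makes vesicles look more dominant than they are.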